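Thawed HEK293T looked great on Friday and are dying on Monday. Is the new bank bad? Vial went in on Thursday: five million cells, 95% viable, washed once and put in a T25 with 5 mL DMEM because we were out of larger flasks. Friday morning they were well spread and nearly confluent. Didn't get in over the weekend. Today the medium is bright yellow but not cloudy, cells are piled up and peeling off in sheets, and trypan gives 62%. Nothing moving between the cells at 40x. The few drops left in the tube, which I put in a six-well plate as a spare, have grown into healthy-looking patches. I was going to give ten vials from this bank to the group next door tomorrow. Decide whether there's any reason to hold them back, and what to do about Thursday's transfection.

The bank looks fine, and the flask simply overgrew. Five million cells nearly fills a T25, so three more days exhausted the medium, turned it acidic and lifted the sheet. The 95% viability, good attachment and healthy spare from the same vial all support the bank, and nothing suggests bacterial contamination.

There's no reason here to hold back the ten vials. I'll hand them over tomorrow with a note to thaw each into a T75 or T175 and expect to split within two days. If the bank hasn't had its routine mycoplasma test, I'll tell them and send off medium from the spare.

For Thursday, I'll avoid the T25 cells, since stressed cultures transfect unreliably. I'll feed the spare today and see on Wednesday whether it has enough to seed about 500,000 cells per six-well well, or 4 million per 10 cm dish, for 70 to 80% confluence the next day. It will probably only cover a small experiment.

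If I need more, I'll thaw another vial into a T175 today and seed from it on Wednesday. That should do for routine expression, provided viability is above 90%. For virus production or anything quantitative, I'll move the transfection to next week so the cells get two or three passages first.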